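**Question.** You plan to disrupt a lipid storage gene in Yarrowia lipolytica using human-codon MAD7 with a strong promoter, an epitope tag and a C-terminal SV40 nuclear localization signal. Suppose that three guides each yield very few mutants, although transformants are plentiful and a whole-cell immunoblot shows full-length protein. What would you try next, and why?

**Model answer.** The blot establishes manufacture, but this protein must also cross a boundary within the cell. Whenever that crossing is inefficient, an abundant and competent molecule can appear inert. Macrophages, for example, can make plenty of the channel CALHM6 yet show no activity in an assay that opens its relative, probably because it hasn't reached the surface.

MAD7 left in the cytoplasm would likewise give a band and few mutants, inviting the false conclusion that it cuts poorly in Yarrowia.

I would therefore change the localization signal before recoding. In Komagataella phaffii, SV40 suits Cas9, but MAD7 can edit over ten times better with the host's Set7 signal, though it is unknown whether more enters the nucleus or a toxic excess there is avoided. Coding sequence interacts with this choice, and host optimization can eliminate editing.

That ranking may not hold in Yarrowia. I would cross single C-terminal SV40, Set7 and native candidate signals with two or three coding sequences, holding promoter and guide constant. I would record transformant numbers, genotype 40–70 colonies per construct, and retest the best at other loci.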